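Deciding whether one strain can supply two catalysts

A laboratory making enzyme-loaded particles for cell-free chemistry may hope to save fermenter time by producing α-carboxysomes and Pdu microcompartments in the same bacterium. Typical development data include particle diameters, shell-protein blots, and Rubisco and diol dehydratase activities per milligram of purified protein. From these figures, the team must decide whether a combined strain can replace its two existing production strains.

Activity in purified particles reflects the isolation procedure as well as what the cells assembled. A carboxysome preparation can lack detectable dehydratase, and a Pdu preparation Rubisco, although the cells contain both compartments at similar sizes. Finding both shell families on a blot does not establish recovery of both populations, because shells mix while cargoes stay largely separate. A single preparation could therefore condemn a useful strain.

To judge the strain fairly, separate the harvest into two portions before lysis. Apply the complete carboxysome method to one, with sonication, clarification, pelleting at 47,000 × g and a 10–50% sucrose gradient. Apply the complete Pdu method to the other, with detergent and lysozyme treatment, clarification and pelleting at 20,000 × g. Test each product for both activities. Treat the existing strains identically, since this selectivity is documented in only one host.

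Compare strains using matching preparations, allowing that co-expression may roughly halve dehydratase specific activity. Finally, budget for two purifications. With the basis of selectivity unknown, a merged process cannot be counted on to deliver both catalysts.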